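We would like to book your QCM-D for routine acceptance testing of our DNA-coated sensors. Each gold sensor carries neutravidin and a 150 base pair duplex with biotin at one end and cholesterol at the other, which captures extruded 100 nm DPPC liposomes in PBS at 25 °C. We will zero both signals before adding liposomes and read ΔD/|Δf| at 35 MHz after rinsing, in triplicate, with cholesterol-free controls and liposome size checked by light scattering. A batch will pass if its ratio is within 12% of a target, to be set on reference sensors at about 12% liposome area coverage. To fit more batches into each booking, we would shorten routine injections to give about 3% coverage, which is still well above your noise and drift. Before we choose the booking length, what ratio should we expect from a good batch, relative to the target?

Dividing dissipation by frequency shift cancels the number of liposomes only if each contributes the same signal at both coverages. Being well above my noise and drift makes the ratio precise, but does not establish that condition.

I see little reason for the liposomes themselves to change. DPPC is in its gel phase at 25 °C, so flattening and rupture should be limited, and light scattering checks their size. Zeroing removes the starting signal from neutravidin and DNA, while the cholesterol-free controls reveal nonspecific binding. Several cholesterols could grip one liposome and stiffen its attachment, but the anchors cannot move across the surface, so their number should depend mostly on local DNA density.

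The liposomes also disturb the liquid around them, however. Each is a 100 nm body on a tether about 50 nm long, lagging behind the oscillating surface and altering the flow its neighbors feel. Much of the dissipation comes from that relative motion. At 35 MHz, the shear wave penetrates about 90 nm into water, which also sets the rough reach of these viscous disturbances.

At 12% coverage, I calculate a typical center spacing of about 260 nm, leaving gaps of about 160 nm, with many randomly placed pairs much closer. At 3%, the spacing doubles and the gaps grow to about 410 nm. The reference liposomes should therefore partly shield one another, while the sparse ones behave more nearly independently. Such shielding generally reduces dissipation more than it reduces the frequency shift, so the ratio falls as coverage rises.

I therefore expect a good batch at 3% to read above your target. I am fairly confident of the direction, though I cannot get a reliable correction factor from spacing alone. The difference could well exceed your 12% allowance, rejecting good batches and passing some whose ratios are really too low.

Book the shorter sessions, but set the target on reference sensors at the same 3% coverage, using the same injection and rinse. Compare batches with the reference at a matched frequency shift, since equal injection times may not give equal coverage.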